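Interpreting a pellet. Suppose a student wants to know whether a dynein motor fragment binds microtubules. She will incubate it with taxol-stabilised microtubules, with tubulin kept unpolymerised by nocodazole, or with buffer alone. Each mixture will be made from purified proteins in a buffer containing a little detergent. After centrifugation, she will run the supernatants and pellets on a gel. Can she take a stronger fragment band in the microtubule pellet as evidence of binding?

She can. The amount of protein in an insoluble fraction becomes hard to interpret when several structures could be holding it. This happens in U2OS cells extracted with detergent on the dish, where nocodazole reduces residual tubulin yet increases dynein. Recruitment to the nuclear envelope probably accounts for that increase, and in such cells a suspected binder needs imaging before it is dismissed.

The student's tubes, however, contain only purified components. They offer no envelope, kinetochores or cortex to which the fragment could move, so ordinary co-sedimentation analysis applies.

She should first spin the fragment stock to remove aggregates, then add the same amount to each mixture. After incubation and centrifugation, she should load equal proportions of supernatant and pellet and calculate the fraction pelleted as P/(P + S), where P and S are the fragment's band intensities. The tubes without microtubules show how much sediments regardless, and she should subtract this background.

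If the fragment reproducibly pellets above background with microtubules, she should conclude that it binds them.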